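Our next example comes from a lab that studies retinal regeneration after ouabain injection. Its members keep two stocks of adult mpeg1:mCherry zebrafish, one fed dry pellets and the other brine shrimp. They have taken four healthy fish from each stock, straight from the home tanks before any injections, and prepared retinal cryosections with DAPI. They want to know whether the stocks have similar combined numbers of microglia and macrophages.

Remember when this reporter lets us down. In the first days after a tissue-destroying lesion, many apparent macrophages lack mCherry, and we have to count by L-plastin instead. These eyes, however, were collected before anyone injured them. In healthy retina, essentially every leukocyte carries the reporter signal, so the ordinary count will serve. Count the mCherry-positive cells with intact nuclei in three or four non-adjacent sections per fish, taking care not to include autofluorescent photoreceptors. Express the result per 100 µm of retina, average within each fish, and compare the stocks.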